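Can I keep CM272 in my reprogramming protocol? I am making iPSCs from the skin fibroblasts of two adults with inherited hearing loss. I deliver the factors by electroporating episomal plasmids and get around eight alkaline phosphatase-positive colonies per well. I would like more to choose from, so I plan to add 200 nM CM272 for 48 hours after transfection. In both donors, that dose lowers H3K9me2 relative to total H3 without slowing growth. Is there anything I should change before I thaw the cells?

Best answer: Your plan is fine as written.

The time to worry about CM272 is when the factors come from Sendai. That vector has to keep replicating its RNA, and the drug switches on type I interferon response genes in fibroblasts. This is the likely, though unproven, reason that adding it after Sendai transduction can leave you with no colonies. In that situation you would drop the drug or change vectors.

You are electroporating episomal plasmids, which are DNA, so there is no replicating RNA vector to lose. Treating after plasmid transfection is the appropriate way to use CM272 when you want to avoid integration.

Your dose check also covers the other concern, which is that concentrations only modestly above 200 nM can slow growth considerably. Go ahead with the 48-hour treatment, and include vehicle wells from the same electroporation for each donor. Around day 30, divide positive colonies by cells seeded and compare the arms. A roughly threefold gain is a reasonable hope. Keep your usual picking dates, because the colonies should not appear any sooner.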